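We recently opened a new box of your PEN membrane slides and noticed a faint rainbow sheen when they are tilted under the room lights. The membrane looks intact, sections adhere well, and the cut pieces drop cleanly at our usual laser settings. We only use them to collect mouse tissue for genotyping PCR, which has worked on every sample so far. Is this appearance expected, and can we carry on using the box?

Yes, a faint rainbow sheen is expected, and you can carry on using the box. The PEN membrane is so thin that light reflecting from its two surfaces interferes, producing colors as a soap bubble does. Tiny differences in thickness or in the gap above the glass can make it more noticeable in some boxes.

With intact membranes, good adhesion, clean cutting and successful PCR, there is no need for extra testing or different settings. Just keep the slides dry in their closed box and handle them by the edges.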